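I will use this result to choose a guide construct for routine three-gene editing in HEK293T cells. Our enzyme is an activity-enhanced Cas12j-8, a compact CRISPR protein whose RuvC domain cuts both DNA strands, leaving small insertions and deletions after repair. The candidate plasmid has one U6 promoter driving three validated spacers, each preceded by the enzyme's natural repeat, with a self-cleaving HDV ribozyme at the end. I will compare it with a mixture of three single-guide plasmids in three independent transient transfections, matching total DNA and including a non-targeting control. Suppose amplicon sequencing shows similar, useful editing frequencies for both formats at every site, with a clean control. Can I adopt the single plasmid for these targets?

Matching total DNA does not quite match guide dose, because each array plasmid carries all three spacers, whereas each single-guide plasmid makes up only a third of its mixture. Extra copies could therefore be compensating for less efficient guide production. That would matter if you were comparing activity per guide molecule, but you are choosing between two practical formats at the DNA amount you would use.

After transcription, the array has to become individual guides. Cas12j enzymes use the RuvC active site to process their RNA as well as to cut DNA, so an engineered variant need not handle an array well. The last spacer could also suffer from incomplete transcription or poor ribozyme cleavage. Any serious loss at these stages, though, would show up as weak editing at one or more targets. Similar, useful editing at all three means that each position supplies enough working guide.

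Once you pool the cells for DNA, you lose track of which edits occurred together, so the frequencies do not directly give the fraction edited at all three genes. Could that conceal a disadvantage for the array? It seems unlikely, since every cell receiving it gets all three spacers, while a mixture can arrive in unequal proportions. With similar editing at each site, there is no good reason to expect fewer triple edits from the single plasmid.

Amplification then misses deletions that remove a primer site and adds some errors of its own. The same enzyme is cutting the same positions in both formats, so missed events should affect them similarly. Your clean non-targeting control rules out background errors as the source of useful editing frequencies, and three independent transfections make a lucky delivery an unlikely explanation.

On that result, you can adopt the single plasmid for these three targets in HEK293T cells. I am confident in that choice, because your comparison directly tests the job you need it to do.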